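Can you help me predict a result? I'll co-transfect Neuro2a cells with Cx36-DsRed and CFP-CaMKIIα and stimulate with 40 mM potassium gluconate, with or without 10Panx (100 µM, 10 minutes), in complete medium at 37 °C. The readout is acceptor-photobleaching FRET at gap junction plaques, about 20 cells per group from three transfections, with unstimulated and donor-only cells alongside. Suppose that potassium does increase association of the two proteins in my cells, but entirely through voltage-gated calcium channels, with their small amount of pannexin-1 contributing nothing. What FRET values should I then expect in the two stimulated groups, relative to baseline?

Expect both stimulated groups to show FRET above the unstimulated baseline, and by about the same amount. Your assumptions don't fix an absolute efficiency, which depends on expression ratios and fluorophore geometry.

Potassium at 40 mM depolarises the cells and opens voltage-gated calcium channels, and the incoming calcium promotes association of CaMKIIα with Cx36. If pannexin-1 contributes nothing, blocking it leaves that whole sequence intact.

Could 100 µM of any peptide blunt the response? It would have to interfere appreciably with depolarisation, calcium entry or the interaction inside the cell. It adds only about 0.1 mOsm to medium of roughly 300 mOsm, and its mass, roughly 0.1 mg/ml, is small beside the serum protein already present. This is also an ordinary working concentration for 10Panx, and little should reach the cytosol in ten minutes, so nonspecific suppression is unlikely to alter the prediction.

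Donor-only cells should show essentially no dequenching, unstimulated cells should give your resting value, and the two potassium groups should overlap at a higher level, within the scatter between transfections.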